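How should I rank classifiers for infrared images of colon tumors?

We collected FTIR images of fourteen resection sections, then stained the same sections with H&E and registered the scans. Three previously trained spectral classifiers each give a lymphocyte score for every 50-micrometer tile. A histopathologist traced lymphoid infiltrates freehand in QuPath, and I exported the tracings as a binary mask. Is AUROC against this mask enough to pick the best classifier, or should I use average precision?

Best answer: Both metrics depend on the zeros in your mask, and those only tell you where nobody traced. Freehand annotation can skip whole dense infiltrates, so a classifier can lose by being right. If a fraction f of your supposed negatives is really positive, a perfect detector's AUROC is about 1 − f/2. If half the positive tiles were traced, its average precision is about 0.5.

Start by considering every untraced tile unknown, even on sections with empty masks. Run a lymphocyte detector on the H&E, average its output over each tile by pixel overlap, and view it beside the spectral maps. Untraced patches that light up in both deserve suspicion.

Next, build a review set. Within each section, let each classifier nominate untraced tiles scoring more than 1.5 interquartile ranges above its upper quartile. Take the union so that no classifier gets special treatment. Mix in as many random other tiles, plus traced tiles where you have them.

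Have a different histopathologist grade tile-sized H&E crops in random order as low (1), middle (2) or high (3), knowing neither source nor score. Decide in advance which grades count as positive.

Test whether nominees outrank random tiles with a one-sided Wilcoxon rank-sum test. Nominees that do, and that look like traced tiles, point to gaps in the mask. Inspect the grade distributions, because nonsignificance alone does not show that two groups match. Nominees that look like random tiles point to classifier errors.

Then calculate both metrics on the untouched mask, after correcting individually reviewed tiles, and after dropping disputed tiles. A ranking that shifts is unresolved. Lacking a reviewer, flag doubtful sections and show the results with disputed tiles dropped, but never let predictions rewrite the mask.

There is no established omission rate to assume, and this check can overlook infiltrates that no classifier detects. An independent immunostain is the best confirmation, particularly for any model that also reads the H&E.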